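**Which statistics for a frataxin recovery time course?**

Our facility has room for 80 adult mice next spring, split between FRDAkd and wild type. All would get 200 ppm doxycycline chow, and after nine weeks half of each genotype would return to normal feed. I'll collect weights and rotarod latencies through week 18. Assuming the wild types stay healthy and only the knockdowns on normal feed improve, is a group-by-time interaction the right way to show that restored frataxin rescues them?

The detail that stands out is that your only mice able to regain frataxin are also coming off doxycycline. No interaction term can separate those changes. FRDAkd mice can recover weight and rotarod performance with only about a quarter of normal brain frataxin, and with little or none regained in heart and muscle.

Healthy wild types don't resolve this. Tetracyclines inhibit mitochondrial translation, so the drug might burden only deficient animals. It is also possible that frataxin returning in liver, or in a few critical cells, is enough. What you most need is a group that gets frataxin back while still on the drug.

1. Keep your nine-week induction in both genotypes, add uninduced controls, and balance the groups on weight and latency.
2. Withdraw doxycycline from one group per genotype for nine weeks.
3. Leave the other induced animals on it, and at week 10 give an shRNA-resistant frataxin transgene, empty vector or vehicle.
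4. With intravenous AAV8, start at 0.5–1 × 10^14 vg/kg, where there is no clear harm. Measure tissue expression, then try adjusting toward normal, bearing in mind that a safe dose for normalizing brain levels isn't established. Stay away from 3 × 10^14 vg/kg. It restores brain frataxin, but overloads the heart and kills these mice.
5. Take weights weekly and latencies every four weeks.
6. Blot cerebellum, cortex, heart, muscle and liver. Results are mixed across labs, so check a subset of your own mice when function first improves, alongside continued-knockdown and wild-type animals.
7. At week 18, compare both protein and function between the transgene and withdrawal groups.

Recovery on doxycycline would show that restoring frataxin is sufficient. This vector gives no clear overall functional benefit in these mice, although toxicity and baseline differences cloud that picture. A negative result wouldn't establish the drug as the cause, since delivery could miss the right cells or do offsetting harm.

Reallocate your spring cages to include the injected arms. Use the group-by-time interaction for transgene versus empty vector to test frataxin rescue, and label your original contrast "recovery after doxycycline withdrawal."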